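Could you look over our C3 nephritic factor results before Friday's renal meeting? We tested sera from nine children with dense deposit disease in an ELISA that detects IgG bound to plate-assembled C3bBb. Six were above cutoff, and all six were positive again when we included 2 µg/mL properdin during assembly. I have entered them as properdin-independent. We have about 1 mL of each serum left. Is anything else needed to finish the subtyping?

These results arise whenever enough antibody binds to clear the cutoff, and properdin-inhibited antibodies often manage that at 2 µg/mL, which is below circulating levels. Change your six entries to undetermined.

Mix each serum equally with normal serum and measure convertase stabilization on rabbit erythrocytes, with and without a properdin inhibitor, against matching controls. Activity in both conditions means independent, activity only with properdin means dependent, and activity only under blockade means inhibited. Then support each assignment by titrating properdin in your ELISA, comparing half-maximal inhibition with that of functionally typed references.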